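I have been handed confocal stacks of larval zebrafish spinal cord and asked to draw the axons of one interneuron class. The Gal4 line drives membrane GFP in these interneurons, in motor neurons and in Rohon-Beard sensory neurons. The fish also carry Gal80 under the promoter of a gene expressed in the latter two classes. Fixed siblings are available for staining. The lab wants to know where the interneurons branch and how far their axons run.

Before I trace anything, I need to know which cells are actually green. The promoter only tells me where Gal80 ought to act. In flies, repression can work in one cell group and fail in another, even though both express the gene that supplied the promoter. I don't know how this fish line behaves, but if I simply subtract two classes on paper, I could give their axons to the interneurons.

So my annotation sheet starts with all three classes. I will counterstain the siblings for motor and sensory neuron markers, and strike a class off only when I see that it lacks GFP. Then I will list the labeled somata in each larva.

If unwanted cells remain, I will trace them first, following motor axons out through the ventral roots and Rohon-Beard axons along the dorsal cord and into the skin. What is left goes provisionally to the interneurons. Wherever fibers share a tract and cannot be separated, I will leave them unassigned. Finally, I will check the branches, especially their endpoints, with an independent, narrower line whose labeled cells I have also identified.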